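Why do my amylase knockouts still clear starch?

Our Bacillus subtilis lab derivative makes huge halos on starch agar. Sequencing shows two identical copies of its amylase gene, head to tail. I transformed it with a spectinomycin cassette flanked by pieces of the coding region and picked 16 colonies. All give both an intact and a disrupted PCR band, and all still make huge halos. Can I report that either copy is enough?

Best answer: Not yet, because all 16 could be the same knockout. Identical copies can yield insertions at very unequal rates, and the one making your halos may never have been hit. Your two bands look the same either way.

Map every clone. Pair a primer beyond the insertion site with one upstream of the duplication for copy one, and with one spanning the junction for copy two. The cassette lengthens the product from whichever copy it occupies. Confirm that the duplication survives.

If you have both mutants, compare their halos directly. Otherwise, report only that the disrupted copy is dispensable in this assay. Even twelve independent clones without a hit leave the missing copy's share anywhere from zero to 22% at 95% confidence, and yours may be siblings.

Rather than picking indefinitely, try a homology arm specific to the missing copy's position. That remedy is unproven, so map those clones too. Meanwhile, compare promoterless, native-promoter and junction-plus-promoter reporters, checking that they grow alike. A stronger junction signal would implicate copy two, but only disrupting it can prove it necessary.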